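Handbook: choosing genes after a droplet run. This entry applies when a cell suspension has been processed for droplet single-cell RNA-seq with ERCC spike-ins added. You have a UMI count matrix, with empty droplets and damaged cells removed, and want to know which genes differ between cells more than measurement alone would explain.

1. Remove the spike-ins, because they can be much noisier than endogenous genes.
2. Total each cell's remaining counts, N, because unequal depth adds variance.
3. For each gene's counts k across n cells, calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1).
4. Rank by V/M. Technical noise is nearly Poisson, giving V = M, whereas fitted overdispersion can hide real variation.
5. Check that weakly expressed genes, and ideally a uniform RNA control, follow V = M, because evidence is limited and varies between labs.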